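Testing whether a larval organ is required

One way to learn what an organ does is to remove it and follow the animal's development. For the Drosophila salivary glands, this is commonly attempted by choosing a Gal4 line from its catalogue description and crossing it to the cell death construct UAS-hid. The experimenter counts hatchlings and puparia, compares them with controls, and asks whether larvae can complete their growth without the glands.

A quick reading of dead larvae would wrongly declare the glands indispensable. Animals lacking them can pupariate on soft food. Although AB1, C147, T155 and 34B are described as gland drivers, none leaves surviving larvae with hid. Killing of other, essential cells is the inferred cause, and larger crosses are unlikely to help.

The decisive choice is therefore the driver. Use GawB-derived hsp70-Gal4 and omit the heat shock, relying on its constitutive gland activity throughout larval life. First establish with nuclear GFP that only glands fluoresce in each instar. Then drive hid and GFP together, with GFP alone as the control. Maintain cultures at 25°C and keep even brief handling below 30°C, because heat stress can spread Gal4 expression through the body. Supply fresh yeast paste, about equal parts dry yeast and water, and never let it dry.

Accept the experiment when hid animals lack glands yet form puparia, while controls retain obvious glands. The supporting evidence is qualitative, so measure survival and developmental timing in your own cultures.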